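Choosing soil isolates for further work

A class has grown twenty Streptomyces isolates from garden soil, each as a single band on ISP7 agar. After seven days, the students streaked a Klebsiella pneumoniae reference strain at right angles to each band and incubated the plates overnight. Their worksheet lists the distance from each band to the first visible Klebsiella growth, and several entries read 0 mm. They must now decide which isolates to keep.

A 0 mm gap does not establish inactivity. Klebsiella can grow beside an active Streptomyces yet be inhibited farther out. This has been seen on ISP7, although its frequency elsewhere is unknown.

Swab a 0.5 McFarland suspension evenly onto test plates and matching producer-free plates, since a loop running dry mimics distant inhibition. Compare each entire streak with its control. Measure every affected stretch as end distance minus start distance from the band, totaling bare and thinned stretches separately. Keep and retest isolates showing distant inhibition. Record "inactive under these conditions" only when the whole streak matches the control.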